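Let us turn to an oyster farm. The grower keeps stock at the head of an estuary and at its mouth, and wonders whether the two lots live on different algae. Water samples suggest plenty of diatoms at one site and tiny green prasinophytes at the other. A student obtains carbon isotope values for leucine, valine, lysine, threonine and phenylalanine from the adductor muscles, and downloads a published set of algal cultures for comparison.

You might keep the five matching columns and trust the published separation. But ask yourselves which amino acids produced it. There was a sixth, isoleucine, and without it diatoms and prasinophytes can slide together. Leave out lysine instead and they stay apart. So counting amino acids tells you little, and so does reading the first discriminant axis, because an indispensable one may act on the second.

This comes from a single culture library, so our student should test it. She subtracts each culture's panel mean from its values, drops one redundant column, and fits a linear discriminant model. She does this once with six amino acids and once with her five, recalculating the means. Then she counts how often held-out diatoms are called prasinophytes, and the reverse.

If they are badly confused, she needs isoleucine from those oysters. Otherwise she must pool the two algae, or simply compare centred amino acids between sites. That could show the grower that the lots differ, but it would not identify the algae responsible.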